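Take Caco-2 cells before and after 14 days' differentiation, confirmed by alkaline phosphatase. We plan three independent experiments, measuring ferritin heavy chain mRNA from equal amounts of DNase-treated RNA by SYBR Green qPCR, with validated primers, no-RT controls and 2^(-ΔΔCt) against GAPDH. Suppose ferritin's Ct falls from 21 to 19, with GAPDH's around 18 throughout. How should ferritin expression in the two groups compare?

We first express ferritin relative to the reference gene in each group. Before differentiation, ΔCt is 21 − 18 = 3, and afterwards it is 19 − 18 = 1. Taking the undifferentiated cells as the calibrator, we get ΔΔCt = 1 − 3 = −2, so the relative expression is 2² = 4.

We might wonder whether GAPDH is a fair reference, since Caco-2 cells stop dividing and alter their metabolism as they differentiate. For normalisation to create a false fourfold rise, GAPDH would have to fall about fourfold as a share of the RNA, which would delay its Ct by two cycles. Instead, it stays around 18 with equal RNA input. Ferritin's own Ct moves by the full two cycles, so we reach the same answer whether we normalise to GAPDH or to total RNA. A wobble of a few tenths of a cycle would adjust the estimate only modestly.

With validated primers, near-doubling in each cycle is a reasonable assumption, and even 90% efficiency would give about 3.6-fold. DNase treatment and clean no-RT controls let us attribute the signal to RNA, while alkaline phosphatase confirms that we are comparing the intended cell states. We will calculate ΔΔCt separately for each of the three experiments, do the statistics on the Ct scale, and convert the mean and its interval to fold change.

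On these values, we expect the differentiated Caco-2 cells to show about four times as much ferritin heavy chain mRNA as the undifferentiated cells.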